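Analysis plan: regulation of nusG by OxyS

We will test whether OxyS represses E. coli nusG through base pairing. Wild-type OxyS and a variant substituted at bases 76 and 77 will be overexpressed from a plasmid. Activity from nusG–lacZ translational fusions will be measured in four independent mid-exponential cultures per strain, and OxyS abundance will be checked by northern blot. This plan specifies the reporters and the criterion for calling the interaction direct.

The primary test will use a reporter compensated at both −15/−16 and −31/−32 from the start codon. The mutated OxyS segment matches both places. For this mutant under these conditions, either change alone fails to switch specificity and leaves some wild-type repression, whereas the combination transfers repression to the mutant. Relying on the top prediction alone would therefore wrongly suggest indirect regulation.

We will assay the unaltered fusion, both single-site fusions and the combined fusion with empty vector, wild-type OxyS and mutant OxyS. Fold repression will be each fusion's empty-vector activity divided by its activity with the sRNA, because the substitutions can shift basal expression.

We will not infer the number of binding sites from combined rescue. Pairing at both is the likelier explanation, but the second change could be relieving misfolding introduced by the first.

If nothing switches, we will leave pairing unresolved, examine OxyS levels, leader folding and indirect effects, and try another compensatory pair. We will declare direct pairing if any altered fusion responds only to mutant OxyS and the unaltered fusion only to wild-type.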